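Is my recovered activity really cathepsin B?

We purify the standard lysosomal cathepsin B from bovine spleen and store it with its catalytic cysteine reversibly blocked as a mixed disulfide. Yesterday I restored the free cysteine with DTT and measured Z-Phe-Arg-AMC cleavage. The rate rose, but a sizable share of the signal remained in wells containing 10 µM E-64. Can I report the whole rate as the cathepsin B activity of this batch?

No. Treat the resistant signal as a problem with the assay or preparation.

Real activity can resist E-64 when a naturally inactive paralog is given a catalytic cysteine by mutation, since its other substitutions may still disturb ligand binding. You have standard bovine cathepsin B, and removing a blocking group leaves its sequence unchanged. It should be almost completely inhibited, so the usual interpretation holds.

Repeat with fresh E-64 at 10 µM. Reduce the enzyme first, then preincubate with inhibitor for fifteen minutes before adding substrate. Hold the vehicle control equally long and include a substrate blank. Using initial slopes, calculate:

Residual fraction = (inhibited − blank) / (vehicle − blank).

If that falls to nearly zero, the earlier inhibitor stock, timing, or background correction was probably at fault. If it stays substantial, suspect another protease and purify further, because some serine proteases also cleave this substrate.

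E-64 inhibits other cysteine cathepsins found in spleen too, so check with the more selective CA-074 before assigning all the sensitive activity to cathepsin B.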